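When the chance of being recovered depends on the trait under study, the recovered material gives a slanted account of the original.

Consider an HIV envelope protein purified with an antibody that recognises its shape. The captured molecules can have more of their sugar attachment sites filled than the secreted population does, possibly because those missing sugars also fold badly and bind weakly.

Likewise, cells crossing a porous membrane are usually counted only if they still cling to its underside. Over a long assay some fall into the well, and a treatment that weakens their grip can pass for an inhibitor of migration.

Exercise.

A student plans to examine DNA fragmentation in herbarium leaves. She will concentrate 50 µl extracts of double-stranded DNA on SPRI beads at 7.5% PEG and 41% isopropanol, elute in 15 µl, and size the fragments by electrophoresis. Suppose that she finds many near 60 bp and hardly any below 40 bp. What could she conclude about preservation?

Solution. She is measuring length after a step whose success depends on length. The beads stand in for the antibody or membrane, and short fragments for the uncaptured protein or fallen cells. She can conclude that 60 bp fragments are present. The scarcity of shorter ones may be her own doing, making the leaves seem better preserved than they are.

With single-stranded DNA, her conditions retain about four fifths of a 58-mer but a tenth of a 37-mer. Half recovery requires about 48% isopropanol at 37 nt and 53% at 30 nt. Duplexes may behave differently, so she should test 30, 37 and 58 bp standards separately, comparing input with eluate by fluorometry. Alongside 41%, she should try 54.5%, made with 234 µl of beads (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol per 50 µl. She should then check the mixed standards by electrophoresis, and interpret only lengths that she demonstrably recovers.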